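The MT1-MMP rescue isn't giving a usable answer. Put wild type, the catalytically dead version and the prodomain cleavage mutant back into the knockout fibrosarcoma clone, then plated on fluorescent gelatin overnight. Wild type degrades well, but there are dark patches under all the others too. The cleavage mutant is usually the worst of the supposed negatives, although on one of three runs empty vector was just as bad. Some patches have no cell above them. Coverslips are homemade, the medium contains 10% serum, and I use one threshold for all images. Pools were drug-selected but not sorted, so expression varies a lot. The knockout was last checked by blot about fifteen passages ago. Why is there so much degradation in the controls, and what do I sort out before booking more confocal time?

I'd suspect the gelatin first, because cell-free patches suggest coating defects, although cells also degrade and move on. Incubate coverslips without cells, with and without serum. Patches in both mean remaking them with fresh gelatin and glutaraldehyde, while serum-only patches implicate serum proteases.

Alongside, plate empty vector with and without 10 to 25 micromolar GM6001. Inhibitable degradation means metalloprotease activity, so reblot the knockout against parental cells and thaw early stock if needed. Mechanical stripping will persist with inhibitor.

The cleavage mutant may retain real activity through alternative processing, which can vary between lines, so don't count it as a negative yet. The prodomain has two furin motifs, RRPR and RRKR, so check whether both are disrupted. Blot for mature enzyme in this clone beside wild type, and sort the pools for matched surface expression.

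Then try four to six hours in low serum, screen by widefield, and score degradation per cell against local background.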